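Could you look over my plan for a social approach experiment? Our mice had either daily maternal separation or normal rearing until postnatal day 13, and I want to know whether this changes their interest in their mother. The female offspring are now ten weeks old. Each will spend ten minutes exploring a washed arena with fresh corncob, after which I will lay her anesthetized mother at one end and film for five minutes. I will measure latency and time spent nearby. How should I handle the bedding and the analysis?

Most people would start with a washed arena and fresh bedding for every animal, and that is the right choice here.

A clean floor causes trouble when the subjects are pups about 13 days old. Most may freeze even with their mother present, so they need some soiled home bedding mixed in. In your experiment, day 13 is only when the rearing treatment ended. You are testing ten-week-old adults, which normally explore a new arena and will have had time to settle into this one.

1. Wash and dry the arena between animals, and add the same amount of fresh corncob, so that one mouse's scent marks do not guide the next.
2. Keep the exploration period identical for both groups.
3. Keep the mother warm, position her consistently, and start each daughter from the opposite end.
4. Score latency, time nearby and general movement without knowing the rearing group.
5. Treat non-arrivals as censored, and account for litter, since sisters share both a mother and a rearing history.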